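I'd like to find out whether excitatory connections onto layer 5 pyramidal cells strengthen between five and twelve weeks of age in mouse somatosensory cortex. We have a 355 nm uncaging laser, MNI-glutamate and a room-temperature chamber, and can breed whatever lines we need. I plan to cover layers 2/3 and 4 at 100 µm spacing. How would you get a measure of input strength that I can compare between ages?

Start with what the flash will excite, which is every kind of neuron under the spot. If a stimulus drives a pathway and its brake together, the output reflects their balance, and a change in either looks the same.

Your brake is the parvalbumin (PV) interneurons, which fire early and apparently keep some excitatory neighbours from reaching threshold. Standard maps therefore read low, by different amounts in different layers. If that inhibition grows with age, real strengthening could vanish or even look like weakening.

I would switch PV cells off briefly, which uncovers hidden input without the epileptiform activity that GABA-A blockers bring. Use PV-Cre mice, injecting Cre-dependent eNpHR3.0 virus at the same interval, 2–4 weeks, before each recording age. Confirm that expression spans the grid. Apply full-field 593 nm light from 7 ms before until 60 ms after each flash, bright enough to abolish evoked spikes in labelled PV cells at both ages. Map each neuron with and without it, compare ages on the silenced maps, and report each layer's silenced-to-control ratio for both groups.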